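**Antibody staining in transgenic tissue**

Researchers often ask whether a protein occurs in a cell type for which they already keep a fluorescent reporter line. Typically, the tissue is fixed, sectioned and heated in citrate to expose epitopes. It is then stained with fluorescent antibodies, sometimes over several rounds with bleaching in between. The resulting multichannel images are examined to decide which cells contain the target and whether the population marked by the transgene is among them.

Treat the reporter's channel as occupied until you have shown it to be empty. Heating does not destroy all fluorescent proteins. In fixed zebrafish retina, boiling citrate can abolish GFP fluorescence, whereas YFP and DsRed can endure both heat and lithium borohydride. They then mimic 488 and 555 dyes respectively, and may account for every bit of apparent staining in the marked cells.

First, record unstained sections before and after the exact treatment, using the intended exposure and a treated non-transgenic sibling as the baseline. This check matters because experience varies among laboratories, and the qualitative evidence from larval retina may not extend to other tissues, fixatives or reporters.

Second, if any reporter remains, assign the target to a separate channel, usually far-red, and maintain that separation in every round. A fully quenched channel may be reused, and quenched GFP can be recovered with anti-GFP in the final round.

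Finally, require that staining in the marked cells appears in a separate channel or non-transgenic tissue, and is lost when the primary is omitted in the same line.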